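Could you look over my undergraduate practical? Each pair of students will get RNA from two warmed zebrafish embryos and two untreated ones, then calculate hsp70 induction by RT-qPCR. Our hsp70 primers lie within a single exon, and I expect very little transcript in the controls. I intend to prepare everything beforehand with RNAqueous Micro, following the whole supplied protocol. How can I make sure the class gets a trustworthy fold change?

Protect the untreated baseline first. At this input, RNAqueous leaves genomic DNA even after its bundled DNase. Your primers will amplify that DNA, which can raise a low baseline and shrink the apparent induction.

1. Prepare the class RNA with RNeasy Plus Micro, including the gDNA Eliminator column. Very little DNA gets through, at a small cost in mRNA intactness.
2. If you must keep RNAqueous, add Heat&Run after its DNase. Give each 20 µL of RNA 2 µL of 10× buffer and 1 µL of HL-dsDNase. Heat for 10 minutes at 37 °C and 5 minutes at 58 °C. Expect a little DNA to remain.
3. Before class, test 2 ng of each RNA by qPCR without reverse transcription. Use elfa and the more sensitive multicopy repeat loopern4, with water and genomic DNA controls. The genomic DNA must amplify in both.
4. Digest and retest if elfa amplifies or loopern4 is strong, and switch kits if that continues.

Hand out the samples that match water or show only a faint repeat signal.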